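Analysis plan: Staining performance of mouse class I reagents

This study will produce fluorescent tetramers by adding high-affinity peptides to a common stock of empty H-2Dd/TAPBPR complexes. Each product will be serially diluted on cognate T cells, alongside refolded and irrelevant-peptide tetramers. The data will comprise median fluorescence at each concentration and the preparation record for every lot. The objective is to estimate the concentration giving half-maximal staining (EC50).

Curves will be fitted only for lots loaded overnight at 4 °C with tenfold molar peptide excess over MHC monomer. After washing, SDS-PAGE must show loss of the 45–50 kDa TAPBPR band against a no-peptide control. Failing lots will undergo longer loading, a binding check and retesting.

One-hour loading is ineligible because even tight binders displace TAPBPR slowly from H-2Dd, and washing removes only released chaperone. The expected EC50 inflation is roughly 2.5-fold. Since that estimate has narrow support, we will verify each lot instead of applying a correction factor.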